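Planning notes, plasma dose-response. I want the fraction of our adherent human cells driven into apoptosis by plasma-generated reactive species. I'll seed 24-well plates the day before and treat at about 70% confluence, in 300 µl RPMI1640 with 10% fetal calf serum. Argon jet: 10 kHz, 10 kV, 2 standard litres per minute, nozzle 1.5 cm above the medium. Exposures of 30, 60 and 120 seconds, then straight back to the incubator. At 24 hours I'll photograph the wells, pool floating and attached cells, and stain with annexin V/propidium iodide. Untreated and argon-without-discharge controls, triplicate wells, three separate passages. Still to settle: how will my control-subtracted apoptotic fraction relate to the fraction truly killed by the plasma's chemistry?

The argon is supposed to be inert, but it is also dry and moving. Two minutes delivers four litres, which could carry roughly 70–80 µl of water if saturated at room temperature. Brief contact and evaporative cooling should keep the loss well below that, roughly 10–30 µl. That raises osmolality by about 3–11%, which most lines tolerate. I would need losses nearer a quarter of the volume to expect substantial killing. The gas also strips carbon dioxide from the bicarbonate buffer, but the incubator soon reverses that. My argon control shares both effects, and weighing a plate would reveal any extra evaporation with the discharge on.

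The stream also pushes on the liquid, which is only about 1.6 mm deep. A narrow jet could uncover the centre and dry or detach cells. However, a patch 3–5 mm wide is only about 4–10% of the well, and the argon control should show similar damage. I'll watch for it and check the photographs, increasing the volume throughout if a large bare area appears. Serum and medium will consume some reactive species and generate others, but that is part of the chemical dose under these conditions.

Harvesting has side effects as well. Rough detachment can damage membranes, and leftover EDTA weakens calcium-dependent annexin binding. Gentle handling and washing into binding buffer should keep these small, while pooling the floaters avoids the largest loss. At 24 hours, though, some apoptotic cells will already admit propidium iodide and look like necrotic ones.

I expect the argon-subtracted result to track chemically induced death reasonably well, with evaporation a minor contributor. I'll subtract the time-matched argon value and divide by that control's viable fraction. Annexin-positive, propidium-negative cells alone will understate killing, so I'll also report total stained cells, recognising that complete disintegration could still cause some undercounting at the highest dose.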